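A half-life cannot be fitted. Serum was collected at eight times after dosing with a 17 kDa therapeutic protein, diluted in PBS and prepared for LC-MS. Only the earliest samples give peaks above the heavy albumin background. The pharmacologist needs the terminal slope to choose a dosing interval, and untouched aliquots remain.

Small proteins can stay soluble while albumin precipitates in 60% acetonitrile, provided the diluent is plain water. Salt brings them down too, and 50% leaves excess albumin. Omit buffer and urea, as the solvent already partly unfolds proteins.

Mix 50 µL of untouched serum, 50 µL of water and 150 µL of acetonitrile. Sonicate at 20 °C and centrifuge at 12,000 × g, for 10 minutes each, then vacuum-dry the supernatant. Evidence across targets is limited, so immunoblot both fractions and check recovery of intact drug before refitting.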